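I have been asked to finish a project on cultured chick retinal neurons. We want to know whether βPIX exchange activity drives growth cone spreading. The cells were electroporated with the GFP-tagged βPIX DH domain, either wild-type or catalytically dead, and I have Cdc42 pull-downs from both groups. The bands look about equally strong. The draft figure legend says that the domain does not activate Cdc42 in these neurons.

I need a GFP-only group before I can accept that legend. I will run all three constructs together at matched expression, with identical growth factor exposure and harvest times. For each, I will divide pulled-down Cdc42 by total Cdc42, then divide by the GFP ratio.

Equal bands could mean that both fragments activated Cdc42. Active non-muscle myosin II restrains Dbl-family GEFs by binding their DH domains, so even a dead domain can compete for myosin and free the neuron's own GEFs. Using the mutant as the baseline would erase that shared effect.

If both exceed GFP by a similar amount, I will precipitate endogenous βPIX with an antibody that binds outside the DH domain and blot for myosin IIB. Less myosin per unit of βPIX would support displacement. Since active Cdc42 can also break up the complex, apparently through PAK1, I will see whether the loss persists with dominant negative PAK1.

The evidence is limited and labs disagree, so these checks must decide whether the explanation holds in chick retina.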